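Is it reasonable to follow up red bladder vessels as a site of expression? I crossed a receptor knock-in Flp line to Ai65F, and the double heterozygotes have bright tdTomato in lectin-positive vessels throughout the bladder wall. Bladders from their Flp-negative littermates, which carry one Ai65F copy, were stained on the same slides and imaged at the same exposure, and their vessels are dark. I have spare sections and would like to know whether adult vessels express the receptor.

Yes, follow it up. Vascular labeling in Ai65F misleads people when the reporter makes tdTomato without Flp, as it can in the bladder, trachea and gut. In that case, vessels also glow in animals lacking the driver. Your Flp-negative littermates have dark vessels in the same organ, with the same reporter dose, staining and exposure. You can therefore treat your signal as driver-dependent and proceed normally.

1. Record the comparison for each labeled cell type, and show both genotypes in your figure. Describe the bladder vessels as having Flp-dependent labeling. Any organ you add later needs its own comparison.

2. Run in situ hybridization for the receptor on your spare adult sections, together with a vascular marker and tdTomato detection. Removal of the stop cassette is permanent, so red fluorescence alone cannot tell you when the driver was active.

3. Score both red and unlabeled vascular cells. Divide the number positive for both label and transcript by all red cells to obtain predictive value. Divide that same number by all transcript-positive cells to obtain sensitivity. Repeat this for any other tissue you describe, because efficiency can differ greatly within one cross.

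4. Interpret the overlap. Transcript in red cells supports adult expression. If red cells lack it, earlier expression is a reasonable hypothesis, since you have established that the label needs Flp. Test that by examining younger tissue.

5. If many expressing cells are unlabeled, try a second reporter. Similarly sparse labeling would point toward the driver. Should you also measure agonist responses in cultured cells, repeat the assay in intact tissue to exclude a culture artifact. Until you know that sensitivity is high, avoid calling dark cells negative for the gene.

For now, keep the vessels on your map as driver-dependent and go ahead with the hybridization.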